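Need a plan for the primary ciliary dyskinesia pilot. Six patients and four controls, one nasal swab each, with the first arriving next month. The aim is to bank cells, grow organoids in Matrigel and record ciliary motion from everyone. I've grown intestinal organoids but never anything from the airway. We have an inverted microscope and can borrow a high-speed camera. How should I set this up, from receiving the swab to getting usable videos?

Expand, bank early, then differentiate, rehearsing on a control now. Request inferior turbinate brushings, which outyield swabs.

Collect into cold medium with Primocin and film a few fresh clusters. Seed the rest in Matrigel with Sachs airway medium and 5 µM Y-27632. Handling resembles intestinal culture, with splits every one to two weeks. Sparse samples do better starting on collagen in PneumaCult-Ex Plus. Freeze several vials by passage 2.

Nasal organoids often stay solid, and poor ciliation then mimics disease. Open their lumens with four days in growth-factor-free Advanced DMEM/F-12, then give complete PneumaCult-ALI plus 10 µM DAPT for 6 to 10 days. Pretreatment doesn't help everywhere, so compare a direct switch on your control. Alternatively, replace Noggin and A83-01 with 10 µM DAPT and 10 ng/mL BMP4 for two to three weeks. Transwell air-liquid interface culture is your fallback.

Film ten organoids per donor on a fixed day, on glass at 37°C, using 40x or 60x and 500 frames per second for two seconds. Score pattern and frequency, and stain for acetylated tubulin to distinguish immotile from absent cilia.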